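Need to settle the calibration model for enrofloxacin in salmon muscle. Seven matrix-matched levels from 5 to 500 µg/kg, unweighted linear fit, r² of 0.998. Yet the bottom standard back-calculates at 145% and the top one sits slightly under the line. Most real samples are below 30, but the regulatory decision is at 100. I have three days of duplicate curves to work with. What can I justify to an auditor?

A weighted linear fit, most likely 1/x², is what I would expect your data to justify. Scatter usually grows with concentration, so the top standards dominate an unweighted fit, and a small intercept error becomes a large percentage error at 5 µg/kg. An r² of 0.998 does not reveal that.

Your six curves should be enough to make the case:

1. Write down the acceptance criteria first. Use those in your procedure or governing guidance. A common choice is back-calculation within 15% of nominal, or 20% at the lowest level.
2. Show that variance increases with concentration. Pool the within-day duplicate variances at each level and compare the top and bottom with an F-test. A roughly constant relative standard deviation supports 1/x².
3. Fit each day separately using no weighting, 1/x and 1/x², without forcing the origin. Plot percentage residuals against concentration and sum their absolute values. Choose the simplest model that passes on all three days without a trend.
4. Look for curvature, since the low top standard could indicate slight saturation. If the weighted residuals still arch, refit without 500. If that cures it, end the range at your next level and validate dilution with blank matrix extract. A weighted quadratic is defensible if you need the full range and the curvature is reproducible.
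5. If only the bottom standard stays high, check the blank salmon for enrofloxacin and inject a blank after the top standard, as fluoroquinolones are prone to carryover. Failing that, remake the standard or raise the quantification limit.
6. Verify the model with independently spiked samples at 5, 25, 100 and 150 µg/kg. This covers both your routine results and the decision level.

File the comparison, fix the model in the procedure and recalculate your uncertainty and decision limit with it. Auditors object to models chosen batch by batch. If your 100 µg/kg is the EU limit, it applies to enrofloxacin plus ciprofloxacin in muscle and skin in natural proportions, so check that your method covers both.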